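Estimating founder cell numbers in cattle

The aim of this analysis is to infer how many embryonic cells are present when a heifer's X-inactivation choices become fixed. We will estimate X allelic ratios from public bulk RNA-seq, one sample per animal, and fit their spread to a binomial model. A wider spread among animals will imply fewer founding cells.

1. Before modelling, apply the identical SNP calling, filtering and folded fit to each sample's two autosomes closest in length to the X. A small share of public cattle samples have imbalance there too, which X-inactivation cannot explain.
2. Remove any sample scoring 0.60 or above on either autosome. This threshold is serviceable, though not necessarily optimal. Keeping these samples would probably widen the spread, and because the model's variance is 0.25/N, the cell number N would then come out too low.
3. Estimate N from the retained animals only.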